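The parts of a biological sample don't all tolerate the same temperatures. So when we heat or freeze something out of habit, we may keep nearly all of it and lose just what we came to measure.

Take β-glucan, the fibre that thickens porridge. Feed it to pigs, freeze their gut contents, thaw them gently, and the liquid can be as runny as if they had eaten none. Freezing probably gathers the fibre into clumps that fail to redissolve. You would blame the diet for the freezer's work.

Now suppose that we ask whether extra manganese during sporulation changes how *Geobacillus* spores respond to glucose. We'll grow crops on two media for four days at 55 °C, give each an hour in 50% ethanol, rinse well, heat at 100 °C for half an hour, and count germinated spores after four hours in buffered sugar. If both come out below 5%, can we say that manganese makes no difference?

Notice that both crops pass through a temperature step that nobody questions. If it removes a delicate function, it removes any difference in that function too. Our boiling bath is the freezer, our two media are the diets, and germination is the thickening. Both readings would be too low, and any real manganese effect would be hidden.

Now for something that the pigs couldn't have told you. Heat by itself activates these spores. So does ethanol. But ethanol followed by heat all but eliminates sugar-triggered germination, rinsing notwithstanding. Perhaps ethanol makes the germination machinery heat-sensitive, though that hasn't been shown.

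So we could conclude nothing about manganese. And we can't simply drop both treatments, because unactivated spores won't respond. Pick one for both crops: either 50% ethanol for an hour at 25 °C and four water washes, or water washing alone, 30 minutes at 100 °C, and ice.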